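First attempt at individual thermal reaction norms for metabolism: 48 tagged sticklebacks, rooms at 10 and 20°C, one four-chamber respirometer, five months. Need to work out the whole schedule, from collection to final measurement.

I'd measure every fish twice at each temperature, so you can separate individual slopes from noise. Go cold first, since warm history may depress cold metabolism for weeks and steepen slopes, which counterbalancing wouldn't cancel. That's uncertain in sticklebacks, but cheap to avoid.

Collect and quarantine in weeks 1 to 3, reaching 10°C by week 2, then tag and pilot in weeks 4 and 5. Use replicate tanks.

Run two cold rounds in weeks 9 to 12. Four fish per night takes 12 nights, so stagger transfers to give five days of ramping and four weeks at 20°C. Two warm rounds then finish around week 21. If time slips, cut warm acclimation to three weeks. Leave eight fish at 10°C as controls, measured every round, to reveal time and retesting effects.

Fast fish for 24 to 48 hours, record overnight with blanks before and after, and weigh them each time. Keep day length short and constant to discourage breeding.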